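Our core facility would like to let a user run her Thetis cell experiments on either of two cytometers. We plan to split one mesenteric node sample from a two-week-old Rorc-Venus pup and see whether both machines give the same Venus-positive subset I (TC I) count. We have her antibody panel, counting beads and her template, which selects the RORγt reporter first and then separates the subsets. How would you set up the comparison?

Keep her reporter gate and apply the same gating sequence on both machines. Your question is whether two instruments agree about one defined population, so a consistent definition matters most.

Gating on Venus first is a problem when someone wants total TC I. In mesenteric nodes at two weeks, about 40–50% of that subset lack the signal, and RORγt-Cre fate mapping misses most of those cells as well. For a total, you would count lineage-negative, MHC class II-high, NCAM1-positive cells whatever their reporter status. You are asking for the Venus-positive count and claiming no total, so the negative cells rightly fall outside the measurement on both cytometers.

1. Stain the whole suspension in one tube with her panel. Staining before you divide it keeps differences in labelling out of the comparison.
2. Add the counting beads, mix thoroughly, and split the sample equally. Keep both halves cold and dark.
3. Run the routine quality control on each cytometer, and set compensation on each with the same single-colour controls.
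4. Place the Venus boundary on each instrument using the same control cells from a mouse without the reporter. Raw fluorescence scales differ between machines, so use the same rule for placement instead of copying coordinates.
5. Acquire the halves close together in time, resuspending each just before it runs. Collect as much as you can, because these cells are rare and small counts vary by chance.
6. Follow her template for both files, selecting Venus-positive cells and then TC I in the usual order.
7. For each half, divide TC I events by bead events and multiply by the number of beads in that half. Set the two results side by side, with their raw event counts.

Label the results "RORγt-positive TC I (Rorc-Venus)" and judge the agreement by your facility's usual criteria.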